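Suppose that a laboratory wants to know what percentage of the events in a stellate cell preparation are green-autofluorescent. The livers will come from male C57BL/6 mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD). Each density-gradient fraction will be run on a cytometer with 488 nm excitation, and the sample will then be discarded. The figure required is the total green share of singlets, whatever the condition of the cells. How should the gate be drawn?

Green events in these preparations come from two forms of cell, intact ones with discrete droplets and opaque ones that fluoresce throughout the cytoplasm. The distinction matters when intact cells must be collected, because sorting the highest side-scatter events yields mostly the opaque form. Here, however, the quantity wanted includes cells in any condition. Both forms are bright green and both belong in the count, so an upper scatter limit would only make the answer too low. Gate singlets, include the whole green population, and report its percentage as usual.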